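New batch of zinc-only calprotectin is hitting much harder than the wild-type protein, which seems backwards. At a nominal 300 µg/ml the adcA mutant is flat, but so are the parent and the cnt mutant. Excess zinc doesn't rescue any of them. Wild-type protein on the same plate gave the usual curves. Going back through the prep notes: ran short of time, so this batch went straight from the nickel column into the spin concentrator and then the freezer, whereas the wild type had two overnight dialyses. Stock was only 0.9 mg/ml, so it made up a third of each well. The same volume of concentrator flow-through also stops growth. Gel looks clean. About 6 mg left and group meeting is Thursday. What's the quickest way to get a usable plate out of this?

Buffer exchange it today. The flow-through result points to something small, almost certainly imidazole, perhaps with some leached nickel. Concentrating doesn't remove it, so a 250 mM eluate would leave about 80 mM in your wells.

- Thaw about half and run it through a PD-10 or spin desalting column equilibrated in the wild type's dialysis buffer. A PD-10 takes 2.5 ml and elutes in 3.5 ml. Reconcentrate and pass it through again to clear the remainder.
- Without a column, do three or four rounds of tenfold dilution and reconcentration in a 10 kDa concentrator.
- Finish at around 3 mg/ml, spin out any precipitate, filter sterilise and remeasure against fresh buffer, since imidazole can inflate A280.

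Start cultures now so you can set up the plate as soon as the protein is ready. Run all three strains at 0, 75, 150, 300 and 600 µg/ml with your usual calcium and equal buffer volumes. Include wild-type protein, zinc rescue and the final flow-through. You want harmless flow-through and inhibition that zinc reverses. Even clean zinc-only protein can give an adcA defect that wild-type protein doesn't, probably because the metals it leaves free hinder zinc uptake through Cnt, so judge AdcA's contribution against calprotectin from the wild-type protein curves.

Meanwhile, dialyse the other half as a backup, with 1 mM EDTA in the first bath to remove nickel, then at least three changes without it, since leftover EDTA mimics calprotectin. Use that if the desalted protein is weak or still toxic.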